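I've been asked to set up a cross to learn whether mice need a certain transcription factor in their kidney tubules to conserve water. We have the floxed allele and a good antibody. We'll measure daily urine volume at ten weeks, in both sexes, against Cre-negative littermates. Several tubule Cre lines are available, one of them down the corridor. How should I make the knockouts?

Genetic background is the obvious worry, but littermate controls take care of that. What bothers me more is that I'd be altering cells one at a time and measuring their combined work. Whenever a tool misses part of a population, the remainder may carry the load, and the population looks less important than it is.

Neuroanatomists meet a related problem. Small tracer injections miss the earliest-born cortical neurons, so treating the label as exhaustive puts those cells in the wrong class.

Here, tubule cells that kept the gene might recover enough water to give normal urine volumes, and I'd wrongly call the factor dispensable.

For kidney that's only a suspicion, but the gut offers a precedent. Villin-Cre lines aren't interchangeable. With floxed Lsd1, the constitutive Robine line can leave 10-40% of the epithelium undeleted in healthy-looking mice, whereas complete deletion with JAX 021504 brings poor weight gain and diarrhea. The spared patches probably compensate, though other labs' results are mixed, so I need my own check.

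I'll identify each candidate by stock number and breed a small pilot. Then I'll stain several knockout kidneys for the protein and count positive cells in each tubule segment, since a deletion PCR band can't show completeness. I'll breed the cohort only from a driver with almost no escape, and count again at ten weeks.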